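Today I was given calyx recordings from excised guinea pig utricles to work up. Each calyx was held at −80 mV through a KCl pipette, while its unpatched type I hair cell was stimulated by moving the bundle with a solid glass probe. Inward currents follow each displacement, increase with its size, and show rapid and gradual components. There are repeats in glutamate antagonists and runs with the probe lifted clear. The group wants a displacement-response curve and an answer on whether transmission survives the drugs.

The usual approach is to average the stimulus-locked current and read it as transmission. Its weakness is that the stimulus might reach the calyx by another route. In dual patch recordings, this happens when a K+-filled hair cell pipette comes unsealed and positive commands carry potassium out of its tip. The response can be graded, have two components and resist antagonists. With such data, I would need presynaptic capacitance and gated currents before believing it.

These hair cells, though, were never patched. A solid probe moved their bundles, and the only KCl pipette was on the calyx at a constant voltage. That source of false transmission is absent, so I can proceed normally.

1. I will keep recordings with stable baseline current and series resistance, applying the same criteria before and during drug exposure.

2. I will look through the lifted-probe runs for pickup from the actuator, as in any mechanical stimulation experiment.

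3. I will remove each sweep's prestimulus offset and inspect single trials for discrete synaptic events, since averaging would blur them.

4. I will average by displacement and measure the delay to onset, the early amplitude and the sustained amplitude, using identical windows throughout.

5. I will graph amplitude against displacement for each calyx, fitting a Boltzmann curve if the responses approach saturation.

6. I will repeat those measurements in the antagonists and divide by each calyx's control values to get the fraction remaining. Any washout runs will help separate block from rundown.

7. I will summarize across calyces and note how many animals they came from.

If a displacement-dependent current remains while quantal events are blocked, I will report it as evidence of nonquantal transmission. I will describe the two components by their kinetics, since their shapes alone do not establish the mechanism behind each.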